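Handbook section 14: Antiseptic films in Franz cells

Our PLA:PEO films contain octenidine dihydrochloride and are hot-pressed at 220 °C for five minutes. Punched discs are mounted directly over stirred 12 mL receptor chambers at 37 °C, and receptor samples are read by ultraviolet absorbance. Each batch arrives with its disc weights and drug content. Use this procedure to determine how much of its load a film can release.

1. Give some drug the same heating as the film, because pressing can leave it active but barely soluble in water.
2. Start with 2 wt% Tween 20 as receptor fluid. Water may collect almost nothing from a film capable of releasing most of its load.
3. Measure the heated drug's solubility in that fluid at 37 °C, since evidence for this medium is limited.
4. Trim discs until chamber volume ≥ 3 × drug load / heated-drug solubility, so saturation cannot cap release.
5. Run drug-free films as blanks, because Tween can absorb ultraviolet light.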